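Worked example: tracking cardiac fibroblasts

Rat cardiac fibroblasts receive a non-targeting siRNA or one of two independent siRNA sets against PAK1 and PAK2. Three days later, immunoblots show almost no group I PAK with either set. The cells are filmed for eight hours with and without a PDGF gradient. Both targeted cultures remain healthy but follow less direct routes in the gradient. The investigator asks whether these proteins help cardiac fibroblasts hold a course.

Interpretation depends on what a treatment leaves inside the cell. Kinase inhibitors and kinase-dead constructs leave inactive PAK that can still bind partners. In fibroblasts, this protein is thought to gather as a scaffold and provoke excess PI3K signalling, which can itself disturb migration. The effect is not seen consistently across laboratories, so users of those reagents should examine phospho-AKT and cortactin rings in their own cells and test whether the defect survives PI3K co-inhibition.

Here the proteins have been depleted, and no inactive form has been introduced. There is no pool of inhibited PAK to build up, so the conventional knockdown analysis is appropriate without a PI3K inhibitor arm.

For every track, divide net displacement by total distance travelled over the same interval. Average within each culture, subtract the value without a gradient from the value with one, and compare each siRNA set with the control across independent preparations. A smaller response with both sets supports a role for the proteins in persistence. As with any knockdown, that conclusion covers their binding and catalytic functions together.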